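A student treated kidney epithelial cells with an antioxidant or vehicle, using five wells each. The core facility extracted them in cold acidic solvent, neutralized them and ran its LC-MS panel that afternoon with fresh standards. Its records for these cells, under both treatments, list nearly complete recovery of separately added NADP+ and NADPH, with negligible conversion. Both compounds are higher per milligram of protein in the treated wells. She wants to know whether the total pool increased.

Start with how a signal arises. Suppose a well contains amounts O of NADP+ and R of NADPH. Its apparent total is

T = (aO + bR) / protein,

where a and b describe how much of each starting form ends up being counted, after degradation, interconversion and ion suppression.

If both factors share a value k within a group, then

observed fold change = true fold change × (k in treated cells / k in controls).

With generic extraction and untargeted profiling, that last ratio is unknown. A treatment can alter the extract's chemistry and push the ratio far enough from one to reverse the apparent direction. Replication cannot average this away, so such data call for a check of related metabolites and a targeted assay on fresh cells.

Here, however, the facility has validated both forms in these cells under both treatments. Both factors are close to one, and remeasurement is unnecessary.

She should add the two molar amounts for each well, divide by protein, and report the treated-to-control ratio with its confidence interval, showing each form too. An interval wholly above one supports an increase.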